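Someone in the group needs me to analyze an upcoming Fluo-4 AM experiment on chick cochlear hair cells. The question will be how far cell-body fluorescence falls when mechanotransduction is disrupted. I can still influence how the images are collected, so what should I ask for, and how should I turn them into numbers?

Ordinarily I'd average the entire soma, but that risks burying the drop under bright apical puncta. They seem to persist after tip-link breakage, although example images and single-cell profiles are a modest basis for believing it. The lower soma loses about half its signal when links are broken before loading, so that's my default region. I'll request unsaturated images of already loaded cells before and after treatment, plus a sham. If both halves dim equally relative to the sham, I'll average whole somata. If the lower dims more, I'll stay with it.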